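A reagent acts only on what it can reach, so a well-wrapped target can pass for a missing or resistant one.

Protein purifiers use lysozyme to digest bacterial walls. Added to whole cells, it can leave the preparation crowded with wall-binding proteins, probably held together by scraps that it never reached. Digesting after detergent has broken the cells can give a cleaner product.

Botanists see something similar with a pectin stain. Leaf hairs shaken off violently colour in minutes, whereas those eased off by stirring stay pale for much longer. Both contain pectin, but rough treatment probably opens a way in for the dye.

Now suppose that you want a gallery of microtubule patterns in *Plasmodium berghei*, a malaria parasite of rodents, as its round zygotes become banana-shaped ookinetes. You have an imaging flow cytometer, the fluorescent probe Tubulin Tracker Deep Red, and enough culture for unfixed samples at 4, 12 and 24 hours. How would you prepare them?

A cell that remodels itself may also change what it lets in. The microtubules here are the enclosed target, and the probe, though sold as cell-permeant, faces the same journey as the enzyme or the plant stain. Four-hour zygotes label readily, like the shaken hairs. Intact 24-hour ookinetes can remain almost invisible, so your gallery would show the skeleton vanishing as it reaches completion.

Here the remedy follows the purifiers' order of opening first, though more gently. Stain the earliest sample directly, but give the oldest 2 minutes in 250 µg/mL lysophosphatidylcholine, a membrane-loosening lipid, and wash before adding the probe. Not every lab sees the same behaviour, so check an untreated portion alongside. Try the 12-hour sample both ways too, since nobody knows when the barrier appears. Expect a glowing rim in only some treated ookinetes, state their share, and do not read brightness as the amount of microtubule.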